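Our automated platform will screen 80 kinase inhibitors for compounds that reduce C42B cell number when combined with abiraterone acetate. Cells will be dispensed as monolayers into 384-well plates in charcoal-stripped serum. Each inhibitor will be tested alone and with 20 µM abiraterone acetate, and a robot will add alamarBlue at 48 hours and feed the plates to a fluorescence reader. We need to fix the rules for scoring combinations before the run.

The usual screening analysis scales fluorescence between vehicle and cell-free wells and treats the result as the surviving fraction. Its flaw is that abiraterone acetate increases alamarBlue signal in androgen-deprived C42B monolayers without adding cells. The increase grows with dose, while DNA and ATP are unchanged or slightly lower. It could conceal a useful combination, and an inhibitor that merely removed the extra signal could score as a hit. Automation does nothing to correct this, so DNA will be our primary endpoint.

1. Every plate will carry vehicle, abiraterone acetate alone and cell-free wells. Cell-free wells will supply background only, since this drug does not alter the dye without cells.

2. In a pilot plate, we will read alamarBlue in vehicle and 20 µM wells, aspirate gently, lyse and measure PicoGreen fluorescence in those same wells against a DNA standard curve.

3. After background subtraction, we will calculate R = (treated fluorescence ÷ vehicle fluorescence) ÷ (treated DNA ÷ vehicle DNA), using the alamarBlue values for fluorescence. An R above one indicates extra signal per unit of DNA. We will not use R to correct the whole screen, because each inhibitor might change it.

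4. In the screen itself, we will measure DNA in every well and divide by the plate's vehicle mean.

5. We will calculate the expected fraction for independent action by multiplying the DNA fractions for the two single agents. Combinations will be ranked by how far they fall below that product.

6. Leading combinations will be repeated on separate plates for CellTiter-Glo, which also requires lysis and is free of the false rise with abiraterone acetate. We will count cells too, because neither assay is yet a proven match for counts in this setting.

A combination will advance when its DNA shortfall repeats and ATP or counts support it. A change in alamarBlue alone will not qualify it.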